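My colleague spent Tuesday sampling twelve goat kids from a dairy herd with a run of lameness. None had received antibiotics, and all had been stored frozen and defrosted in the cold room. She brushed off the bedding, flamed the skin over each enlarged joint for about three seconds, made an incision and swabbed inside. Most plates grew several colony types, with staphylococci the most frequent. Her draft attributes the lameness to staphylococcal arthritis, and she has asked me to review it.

The most important change is to disinfect the skin with 70% alcohol ahead of the flame. A few seconds of heat can spare organisms among hairs and in folds, and freezing and thawing may let them penetrate and multiply. Her blade could have carried those staphylococci inward, so the draft's conclusion is not yet supported.

On the next kids, she should remove dirt, apply alcohol, and wait until it has evaporated. With the bottle and wipes out of reach, she can flame for 2–4 seconds, open the joint with a new sterile blade, and swab the synovial membrane clear of the wound edges.

Even this leaves considerable contamination, so each kid's first swab should come from an apparently healthy opposite joint. Staphylococci found about as often there would say little about cause, although such joints can be infected too. Moderate or heavy pure growth from a joint with lesions would be more persuasive.

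Support for this preparation is modest and concerns piglets. She should track the fraction of mixed cultures to see whether it helps in goats.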